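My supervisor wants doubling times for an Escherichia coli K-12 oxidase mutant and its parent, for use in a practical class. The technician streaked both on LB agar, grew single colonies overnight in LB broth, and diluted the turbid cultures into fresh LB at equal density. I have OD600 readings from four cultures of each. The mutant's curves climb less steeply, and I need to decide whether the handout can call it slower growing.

I can take these curves at face value. I would try an intermediate passage on solidified broth if a respiratory mutant had stalled on moving from rich plates into a different, defined liquid, as Cta1-only Bordetella bronchiseptica does. Our cells have been on LB throughout and had already grown in liquid, so that transition never occurred. I will fit ln(OD600) against time during exponential growth, calculate each doubling time as ln(2) divided by the slope, and compare strains. If the difference holds across cultures, the handout can say that the mutant grows more slowly in LB.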